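Raman spectroscopy is used to tell whether a drug leaving solution is crystalline or amorphous. A band matching the melted drug suggests amorphous material, yet a second crystal form can share that band. Unless order is tested separately, for example by diffraction, amorphous content is overestimated.

Mass and absorbance are used to identify pigments. Leaves given beet pigment genes without a sugar-attaching enzyme make mainly gomphrenin I, probably through a host enzyme. It matches the expected betanin on both measures, and is exposed by chromatography against standards. Each mistake treats a shared property as unique.

**Exercise**

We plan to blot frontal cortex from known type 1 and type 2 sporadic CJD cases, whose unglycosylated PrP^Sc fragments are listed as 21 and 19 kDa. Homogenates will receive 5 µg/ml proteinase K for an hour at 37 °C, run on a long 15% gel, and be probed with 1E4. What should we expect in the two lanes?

**Solution**

Expecting a clean 2 kDa gap assumes that 19 kDa belongs to type 2 alone, as the Raman band supposedly belonged to amorphous drug and the mass to betanin. Those cases prompt the question, but the answer is a particular fact about 1E4. At 5–10 µg/ml enzyme, type 1 can also appear at 19 kDa, possibly because the antibody highlights a short, weakly resistant fragment. How often is unknown. Both lanes may thus look like type 2, and a correctly labeled case might be reclassified.

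Underdigestion can shift the apparent size downward, so this blot cannot type either sample, however long the gel. Use resistance to digestion as the second property. Treat aliquots with 0, 5, 10, 25, 50 and 100 µg/ml, adding non-CJD brain and a parallel 3F4 blot. Above 25 µg/ml, 21 kDa should take over in type 1, while type 2 should stay at 19 kDa. Read types only where that holds and the non-CJD lane is blank.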